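It is easy to misread slow tumbling of a fluorescent probe in cell extract as proof that it has bound its protein. Leftover DNA and RNA give that signal with no target present, probably by making the liquid more viscous.

Similarly, the underside of a wheat leaf can appear wetter than its top on an infrared index. The leaf has just one water content, so structure or composition is probably shifting the reading. Both instruments report the sum of a wanted and an unwanted influence.

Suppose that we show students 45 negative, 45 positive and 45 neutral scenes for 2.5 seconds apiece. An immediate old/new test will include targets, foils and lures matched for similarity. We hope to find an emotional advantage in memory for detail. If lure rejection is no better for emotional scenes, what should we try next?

Before changing the pictures, list everything that raises the score. An unwanted influence that is stronger in one group can cancel or overturn a real difference.

| Score | Wanted | Unwanted |
|---|---|---|
| Slow tumbling | Binding | Nucleic acids |
| Infrared index | Water | Probably leaf structure or composition |
| Lure rejection | Noticing a change | Not retrieving the original |

Scores based on "new" tend to favour neutral scenes, so you could abandon a real emotional advantage.

Nucleic acids can be digested away, but retrieval failures have to be given their own answer. Rerun with "old" for identical, "similar" for resembling a studied scene, and "new" for completely new. For each participant and category, calculate P(similar | lure) − P(similar | foil). With this timing, expect emotional scenes ahead of neutral ones, with negative first if those are the most arousing, even if "new" responses favour neutral scenes.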